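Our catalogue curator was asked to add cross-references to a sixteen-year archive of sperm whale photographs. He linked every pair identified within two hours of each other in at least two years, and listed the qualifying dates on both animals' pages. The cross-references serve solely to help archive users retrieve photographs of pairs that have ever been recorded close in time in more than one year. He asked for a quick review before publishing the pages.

This rule deserves caution when its links are chained into social units and those units are treated as cohesive throughout a long record. Because a link is never dropped, families that slowly merged, or that often travel separately, can end up under one label. Yearly association and modularity checks are then needed before anyone relies on the membership.

Here the links only retrieve past sightings of particular pairs. No units are being formed, and a pair that met in two early years belongs in the index even if it never met again. Permanent links are exactly what was requested, so the curator's approach is right.

He should finish with the usual clerical checks. These are to confirm that the timestamps share a time zone, resolve duplicate identities, and verify that the script counts distinct years for each pair. He can then compare a few pages with the original logs, confirm that each link appears under both whales, and publish with the linking criterion stated. No network analysis is needed.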